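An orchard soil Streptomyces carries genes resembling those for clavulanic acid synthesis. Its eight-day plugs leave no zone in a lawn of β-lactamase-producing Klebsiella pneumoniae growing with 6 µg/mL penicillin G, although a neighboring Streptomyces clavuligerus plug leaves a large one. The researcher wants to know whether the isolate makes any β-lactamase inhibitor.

Most people would trust the control and score the isolate negative. But a zone forms only where penicillin outpaces the enzyme still working. Strong producers disable nearly all of it, so little penicillin suffices. Weak producers probably leave enough to handle 6 µg/mL, a failure the control never encounters. More penicillin can overwhelm that remainder. It follows that you should compare 0, 6 and 60 µg/mL, with zero exposing ordinary antibiotics. Clearing only at 60 suggests weak inhibition. That dose is a lightly tested starting point, so verify that the lawn grows evenly, including around sterile plugs.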